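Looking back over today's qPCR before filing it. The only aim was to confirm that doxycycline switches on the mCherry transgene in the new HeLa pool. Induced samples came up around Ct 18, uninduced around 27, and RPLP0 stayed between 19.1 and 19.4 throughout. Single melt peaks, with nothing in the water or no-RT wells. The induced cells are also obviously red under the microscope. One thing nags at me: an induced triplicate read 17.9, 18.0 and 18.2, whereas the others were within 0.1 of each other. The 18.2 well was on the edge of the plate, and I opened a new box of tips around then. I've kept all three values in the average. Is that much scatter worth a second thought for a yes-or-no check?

No, that scatter is fine. A spread of 0.3 cycles, with a standard deviation of about 0.15, is ordinary for technical triplicates, and you were right to keep all three values. Dropping the 18.2 would move the mean by less than 0.1 cycle, so there is no reason to chase the edge well or the new tips.

The induced samples are about nine cycles earlier than the uninduced, roughly 500-fold assuming good efficiency, with steady RPLP0, clean controls and visibly red cells. You can file this as confirmation that doxycycline switches on mCherry and get on with using the pool.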